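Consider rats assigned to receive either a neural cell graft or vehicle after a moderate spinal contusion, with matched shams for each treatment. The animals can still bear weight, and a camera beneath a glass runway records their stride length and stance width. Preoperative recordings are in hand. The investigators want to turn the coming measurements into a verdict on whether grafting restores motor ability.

First obtain a motor measure that depends little on paw loading, and measure pain separately. The reason follows from how a footprint arises.

A stride reflects both what a rat can do and what it will tolerate. As a rough model, write the difference between groups as ΔS = aΔM − bΔP, where S is stride length, M is motor capacity, P is pain, and a and b are positive. If grafting raises both capacity and pain, stride shortens whenever bΔP exceeds aΔM. One measurement cannot separate two unknowns, which leads to these steps.

1. Reduce b by putting the animal in water. At the endpoint, calculate distance over time for unbroken swims at 25–30°C without wall contact.

2. Estimate P alongside gait, at baseline and fortnightly, including in shams. After an hour's acclimatization, count withdrawals in ten von Frey touches per paw. The mouse settings are 0.4 g, with exclusion from pain analyses above two baseline withdrawals, and need recalibrating for rats. Average three tail flick latencies, since heat responses may change first.

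3. Estimate M again by rotarod, only at the endpoint because training might change M. Adapt the mouse schedule of five daily 30-minute slow sessions, then average three trials at 3.5 to 35 rpm, capped at 500 seconds. If all shams reach the ceiling, compare their swimming.

4. Withdrawal also depends on M. Where possible, bypass movement by recording lumbar dorsal horn field potentials under anesthesia during increasing sural nerve stimulation, comparing amplitudes and thresholds.

5. Rank M by swimming and rotarod against matched shams, reporting S and P separately. Negative ΔS with positive ΔM and ΔP suggests guarding. Negative ΔS with negative ΔM supports weakness.

This reasoning rests on limited mouse evidence. Test it in rats by lowering P with a non-sedating analgesic and seeing whether stride recovers.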